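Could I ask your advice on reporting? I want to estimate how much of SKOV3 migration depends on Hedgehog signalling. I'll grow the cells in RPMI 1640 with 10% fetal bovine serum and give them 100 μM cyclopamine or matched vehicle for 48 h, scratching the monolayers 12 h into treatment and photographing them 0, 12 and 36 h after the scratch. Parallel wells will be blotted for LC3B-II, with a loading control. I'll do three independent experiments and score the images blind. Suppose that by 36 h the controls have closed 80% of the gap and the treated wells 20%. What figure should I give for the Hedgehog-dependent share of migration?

The tempting arithmetic is (80 − 20)/80, or 75%, but I can only call that the Hedgehog-dependent share if cyclopamine is doing little besides blocking Smoothened. It generally achieves that at sub-micromolar to low micromolar concentrations. At 100 μM I'm tens of times higher or more, in a range where it inhibits growth and kills cells independently of Smoothened, and may also precipitate. The cells have had 12 h of exposure before the scratch and 48 h by the last photograph. Sick or dying cells close gaps poorly, so toxicity could plausibly explain most or all of the difference, and matched vehicle wouldn't reveal that.

I also have to consider division. In 10% serum, 36 h allows roughly one doubling, so some control closure reflects growth. I doubt that arrest alone would take closure from 80% to 20%, but it would add to the toxicity and inflate the apparent effect on migration.

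Would the LC3B-II blot help me separate these? It rises with either increased autophagosome formation or blocked clearance, and a lipophilic amine at this concentration could disturb lysosomes directly. An increase would therefore say nothing specific about Hedgehog.

So I wouldn't give any figure for the Hedgehog-dependent share. I'd report that 100 μM cyclopamine reduced gap closure from 80% to 20% at 36 h, a 75% relative reduction that probably includes substantial off-target effects on growth and survival. To estimate the share, I'd find the lowest dose that suppresses GLI1 and PTCH1 transcripts, testing roughly 0.5–10 μM, and check viability and cell number over the same 48 h. I'd then measure closure over 12–24 h with proliferation blocked in both arms, and confirm it with an unrelated Smoothened inhibitor or SMO knockdown. I'd expect that figure to be well below 75%, and possibly near zero.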